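You might assume that if a sugar is still attached, its effect is still there. For one variant of alpha-1-antitrypsin, you'd be wrong. A fucose favours its binding to elastase, but trim the ends of the sugar chain and the benefit vanishes, fucose notwithstanding. The fucose probably acts by moving those ends.

Now take a nanobody, a very small antibody, that recognises two histone proteins together. Offer it either purified histone and you get a blank, so you cross the true target off your list. We don't know whether it touches both, or whether one shapes the other.

In each case, the item we named as important needs company.

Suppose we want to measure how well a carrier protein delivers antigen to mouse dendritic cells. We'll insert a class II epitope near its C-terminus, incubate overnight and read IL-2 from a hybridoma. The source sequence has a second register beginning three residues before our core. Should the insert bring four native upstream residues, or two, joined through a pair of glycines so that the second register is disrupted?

Notice that we're transplanting a recognition site and deciding how much of its neighbourhood travels with it. Leave helpful neighbours behind and activity drops. Our core is like the fucose or the single histone, and the flank is its company. The mechanisms needn't match for the risk to be clear: weak IL-2 could make us reject a carrier that delivers perfectly well.

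So bring all four, P-4 through P-1. The outer two can contribute severalfold to peptide potency, probably by stabilising MHC binding, and glycines supply only part of that. Nor does a carrier necessarily hide the cut, as a penalty of around twofold can remain inside one. Tolerate the second register unless disrupting it demonstrably helps. The evidence covers few epitopes, so if you want the glycine version, titrate both constructs and require the same EC50 and maximum.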